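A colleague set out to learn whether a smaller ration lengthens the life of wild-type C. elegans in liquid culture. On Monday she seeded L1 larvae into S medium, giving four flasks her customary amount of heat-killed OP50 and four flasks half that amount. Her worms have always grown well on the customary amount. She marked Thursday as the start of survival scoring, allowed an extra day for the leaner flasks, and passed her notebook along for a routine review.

The weak point is the extra day, which assumes that less food only slows growth. On heat-killed bacteria, half of an adequate ration can put larvae into dauer arrest, so adulthood may never come. Heating probably destroys nutrients they need, and good growth on the customary amount says nothing about how much is spare. Scoring whichever worms do mature would compare a selected minority with an entire control population.

Since her question can be asked of adults, I recommend restarting with all larvae on the customary ration. She should wash them as young adults, allocate them to full or half rations, and verify adulthood in each flask before scoring.

The existing flasks can become a pilot, which is worthwhile because the twofold figure has little evidence behind it. She should count the proportion of adults daily for a week. Thin, dark larvae that do not pump are probably dauers, and survival of a sample in 1 percent SDS will confirm it. Restriction from L1 is acceptable with this batch only if nearly all of them mature.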